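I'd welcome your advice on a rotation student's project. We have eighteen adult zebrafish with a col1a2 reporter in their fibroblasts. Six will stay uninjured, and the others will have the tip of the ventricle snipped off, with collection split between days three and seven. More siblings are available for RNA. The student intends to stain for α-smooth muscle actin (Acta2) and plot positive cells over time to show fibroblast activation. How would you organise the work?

Build the plot around reporter-positive cells. After this operation in adult zebrafish, their numbers climb while non-vascular Acta2+ counts stay at baseline, so the proposed graph would wrongly suggest that nothing happens.

Have the student count labelled cells in matching regions of all three groups. From the siblings, collect fibroblasts together with epicardium, the outermost heart layer, and measure postnb and fn1a/b against uninjured samples. These activation genes rise strongly in that population. Read any Acta2 staining alongside the reporter before naming the cells, and rest the conclusion on reporter counts and those transcripts.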